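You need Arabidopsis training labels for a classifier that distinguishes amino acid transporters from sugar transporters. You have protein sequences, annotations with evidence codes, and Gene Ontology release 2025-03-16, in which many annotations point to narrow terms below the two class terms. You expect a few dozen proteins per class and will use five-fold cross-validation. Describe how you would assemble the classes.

Model answer: Narrow categories must be merged into broad ones, so each label depends on a chain of relationships. An evidence code supports only the first step, from protein to term. A mistake higher up produces false members that survive any evidence filter.

Here, plant glutamate receptor-like channels can enter the amino acid class, so the classifier would be taught that a channel is a carrier. Good scores would not rule this out.

GO's is_a links are fallible: this release puts glutamate-gated ion channels (GO:0004970) beneath amino acid transporters (GO:0015171), though they conduct inorganic ions. I would list both roots and their descendants, and check that each contributing definition requires the substrate to cross the membrane. I would remove GO:0004970, any other faulty term, and their descendants. Finally, I would match curated direct annotations to the allowed terms and inspect the resulting families.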